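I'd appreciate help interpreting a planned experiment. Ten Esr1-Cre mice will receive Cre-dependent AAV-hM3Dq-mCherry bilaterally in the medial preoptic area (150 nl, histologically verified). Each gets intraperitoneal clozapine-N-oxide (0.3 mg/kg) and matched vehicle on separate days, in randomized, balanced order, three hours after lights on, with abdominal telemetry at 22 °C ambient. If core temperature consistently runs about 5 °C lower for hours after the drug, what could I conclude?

My first thought is that the vehicle day controls for handling, injection and time of day, but leaves two things changing together: activation of hM3Dq and exposure of the whole mouse to the drug. Some clozapine-N-oxide is converted to clozapine, which acts on native receptors and can lower body temperature. Could that explain the drop? Substantial clozapine hypothermia generally takes doses in the milligram per kilogram range, whereas here only a small fraction of 0.3 mg/kg would be converted. I would expect little or no temperature change from that, far short of 5 °C for hours. Giving the same dose to mice expressing mCherry alone would document this, but I wouldn't expect it to alter the reading.

I also wonder about ordinary daytime cooling, since mice are resting three hours after lights on and 22 °C is below thermoneutrality. However, normal daily variation is roughly 1 to 2 °C, and the time-matched vehicle sessions share it. Spontaneous torpor is unlikely in fed mice, and it would not consistently follow the drug in a balanced crossover. The cool room allows heat to escape, so it will influence how far temperature falls once thermoregulation is altered. A large fall also makes physiological sense, because the preoptic area contains neurons that suppress heat production and promote heat loss.

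So I would conclude that chemogenetic activation of the targeted Esr1-expressing medial preoptic neurons is sufficient to cause marked, sustained hypothermia at 22 °C. That doesn't establish that these neurons are necessary for normal thermoregulation or natural torpor, or that oestrogen signalling is involved, since Esr1 serves here as a cell marker. To describe the state as torpor-like, I would also want to see reduced metabolic rate and activity, but the temperature conclusion stands as it is.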